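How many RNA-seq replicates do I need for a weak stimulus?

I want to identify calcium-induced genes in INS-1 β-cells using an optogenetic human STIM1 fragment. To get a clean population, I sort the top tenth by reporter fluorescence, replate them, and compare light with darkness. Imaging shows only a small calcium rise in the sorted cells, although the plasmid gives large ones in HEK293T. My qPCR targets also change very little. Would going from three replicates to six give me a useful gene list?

Check your sorting gate before paying for more libraries, because it may be collecting the poorest responders. Your fragment has to open the cells' own Orai, and under those conditions more actuator can mean less calcium, even with a plasmid that works almost universally in HEK293T. Extra replicates cannot recover genes that were never induced.

Image unsorted cells, keeping everything from barely positive upward, whether or not it responds. Take an unstimulated F0, calculate (F − F0)/F0 about 100 seconds into illumination, and graph that against reporter level. Do the same with a construct expressing the fragment and human Orai1 from one transcript. This behavior is documented in only one β-cell line and its mechanism is unsettled, so you need your own curve for INS-1.

If the original construct slopes downward, either sort a dimmer window or switch to the Orai1 version, which should respond fairly evenly across brightness levels. Verify that its bright cells recover. Also check resting calcium and nuclear NFAT in cells fixed in darkness, since leak would contaminate your control transcriptome. Then repeat the qPCR and plan replication around the improved stimulus.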